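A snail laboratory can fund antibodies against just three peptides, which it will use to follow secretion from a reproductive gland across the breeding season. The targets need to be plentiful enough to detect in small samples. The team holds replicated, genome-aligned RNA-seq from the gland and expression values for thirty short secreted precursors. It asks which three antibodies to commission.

Detection requires peptide, and peptide requires coding RNA. Reads, however, also arise from untranslated regions, and transcript TPM effectively averages depth over the entire length. A long, deeply sequenced 3′ untranslated region can thus dominate the score and send an antibody after an almost absent target.

It follows that targets should be ranked by aligned coding bases divided by coding length, scaled to the sum of such depths across coding genes and averaged over replicates. Choose the highest three whose coverage plots show reads across the mature peptide. This remains an unvalidated predictor, so seek mass spectrometry confirmation before paying.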